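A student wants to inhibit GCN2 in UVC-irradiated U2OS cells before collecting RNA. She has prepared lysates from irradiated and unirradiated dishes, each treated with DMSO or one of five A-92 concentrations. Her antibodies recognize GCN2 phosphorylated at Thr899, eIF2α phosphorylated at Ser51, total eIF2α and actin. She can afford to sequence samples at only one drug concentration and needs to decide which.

**Which signal should decide?**

Use phospho-eIF2α divided by total eIF2α. A-92 can block substrate phosphorylation while Thr899 autophosphorylation stays strong, so following Thr899 invites overdosing or dismissing an effective drug.

**Which concentration should she take?**

She should take the lowest that prevents the UV-induced rise in that ratio without raising it in unirradiated cells. Excess A-92 can itself provoke eIF2α phosphorylation.

**Can she assume her cells behave this way?**

No, results differ between labs. She should check that her chosen dose suppresses the rise much as GCN2 knockdown does.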